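A long incubation gives time to every reaction in the vessel, including those you never intended. Consider Golgi-Cox staining, in which brain tissue soaks in metal salts for weeks to reveal its neurons. Warmth speeds diffusion. But unfixed, thawed human brain also digests itself when warm, probably before the stain arrives, and far fewer neurons appear. A step meant to help can alter the very material it is preparing.

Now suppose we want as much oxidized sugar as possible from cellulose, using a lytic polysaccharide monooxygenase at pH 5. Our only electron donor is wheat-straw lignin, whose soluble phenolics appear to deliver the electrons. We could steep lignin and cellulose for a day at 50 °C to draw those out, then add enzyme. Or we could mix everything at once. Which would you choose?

Look at what the first option assumes: that during a warm day, extraction is all that happens. Our slurry, like the brain slab, has time to become something else before the useful reaction begins. And steeping can indeed lower the sugar yield, even when you keep every drop. You could spend an extra day to get less.

The resemblance stops there. We don't know the mechanism, or even which solid changes. Ice helps the microscopist, but cold holds are untested here.

So take the second option. Start from dry lignin at 10 mg/mL, with 2% swollen cellulose and 25 mg of enzyme per gram of cellulose, and shake for 24 hours at 50 °C. Don't soak and wash the lignin, which can leave only traces of activity. Since laboratories disagree about the penalty, try both schedules in replicate, with equal time after enzyme addition, and steep only if the blank-corrected yield holds up.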